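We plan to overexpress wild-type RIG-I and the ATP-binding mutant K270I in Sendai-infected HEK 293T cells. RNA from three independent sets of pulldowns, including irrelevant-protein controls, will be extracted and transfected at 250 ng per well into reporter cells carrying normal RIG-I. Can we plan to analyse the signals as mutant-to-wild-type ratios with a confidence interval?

The mutant's inability to signal is no obstacle, because the reporter cells supply their own sensor. A subtler issue is that we have altered a protein that must pick a scarce partner from a crowd. If it can no longer discard mistakes, they accumulate and use up its capacity. This probably explains why hydrolysis-deficient RIG-I E373Q recovers plenty of RNA with essentially no stimulatory activity. A signal so close to background would support only an upper bound.

That trapping, however, is associated with binding ATP and then failing to hydrolyse it. K270I is defective at the binding step, and is known to recover RNA about as stimulatory as wild type does. Both signals should be comfortably measurable.

The usual analysis is therefore sound. Subtract the control signal, calculate the log ratio within each independent set, and back-transform the mean and its confidence limits. Expect a ratio near one.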